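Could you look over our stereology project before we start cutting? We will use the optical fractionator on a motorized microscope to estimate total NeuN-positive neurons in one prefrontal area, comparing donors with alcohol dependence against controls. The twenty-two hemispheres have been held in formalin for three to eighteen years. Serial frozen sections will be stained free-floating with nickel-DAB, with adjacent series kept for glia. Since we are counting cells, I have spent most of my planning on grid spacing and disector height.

Settle the antibody before the grid. The fractionator can only count visible cells, and after years in formalin some NeuN antibodies leave most neurons unlabeled. Perfect sampling would then give you a precise underestimate.

Abcam's rabbit monoclonal ab177487 is adequate at roughly one year but liable to fail from five. Its mouse monoclonal ab104224 can still work at twenty, with some fading. That record, rather than host or clonality, makes it the first choice. Support is thin and other laboratories' findings are mixed, so begin with spare sections from your three-year and eighteen-year hemispheres.

1. **Retrieve.** Stand tubes of 50-μm sections in boiling water for 20 minutes, in 10 mM citrate, pH 6.0, containing 0.05% Tween 20. Chill them on ice.
2. **Prepare.** After quenching peroxidase, allow one hour in 50% ethanol and two in 10% goat serum plus 1% albumin.
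3. **Label.** Leave sections in ab104224, initially at 1:5,000, for 18 hours at room temperature.
4. **Detect.** Give one hour in 1:200 biotinylated anti-mouse IgG and another in avidin-biotin complex.
5. **Develop.** Watch both specimens in glucose oxidase-nickel-DAB, expecting roughly ten minutes, and adopt one time for the whole series.
6. **Inspect.** Neurons should be labeled in every layer and through the full disector depth. If old tissue contains neurons on cresyl violet but lacks NeuN, change antibodies before counting. Disregard how dark the violet is, as it weakens with storage too.
7. **Balance.** Pair cases and controls by years in fixative, or enter those years as a covariate. Plot counts against duration, since faint cells may still be missed.

If you measure intensity in the glial series, hold the camera settings constant and regress each marker's donor averages on duration. Iba1 can be reduced within five years, whereas GFAP may increase, so each needs its own adjustment.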